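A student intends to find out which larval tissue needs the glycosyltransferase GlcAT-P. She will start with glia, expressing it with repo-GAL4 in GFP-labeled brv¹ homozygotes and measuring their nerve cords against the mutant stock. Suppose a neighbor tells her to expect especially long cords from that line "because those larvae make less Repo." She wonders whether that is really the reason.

1. Is the neighbor's explanation settled?

No. That driver chromosome does lengthen brv¹ cords by almost half, but reduced Repo is only one possibility, alongside a linked variant or strong glial GAL4 or GFP expression.

2. Why is the mutant stock a poor comparison?

It lacks the driver's added length, which could mask any shortening by GlcAT-P.

3. What should she do, whatever the cause?

She should measure mutants with the identical driver chromosome and reporter but no rescue transgene, subtract the rescue group's mean from theirs, and report that difference with its confidence interval.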